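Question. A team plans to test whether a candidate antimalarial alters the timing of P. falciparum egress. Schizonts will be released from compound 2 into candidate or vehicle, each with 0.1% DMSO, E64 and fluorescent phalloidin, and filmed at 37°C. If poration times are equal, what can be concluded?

Model answer. Solvent effects are the usual concern, but DMSO is matched. More important is that both groups contain another agent acting on the process. A measuring aid can move the baseline and leave a treatment little to change. Thus the reporter Lifeact partly corrects a yeast mutant's shape, possibly hiding a supplement's benefit.

Here the aid is E64. It can delay vacuole rupture and poration about twofold, for unknown reasons, and may obscure differences between lines. It might equally conceal a drug's effect, particularly one involving its own targets. Equal times would show only no detectable effect on top of E64.

Because laboratories' findings on the delay are mixed, the team should test it. They should compare candidate and vehicle without E64, filming within 4.5 minutes of washout, over a window chosen from a 30-minute E64-free pilot, and report the fraction that never ruptures. A separate E64 arm, repeated across independent experiments, should show whether it shrinks the candidate's effect.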